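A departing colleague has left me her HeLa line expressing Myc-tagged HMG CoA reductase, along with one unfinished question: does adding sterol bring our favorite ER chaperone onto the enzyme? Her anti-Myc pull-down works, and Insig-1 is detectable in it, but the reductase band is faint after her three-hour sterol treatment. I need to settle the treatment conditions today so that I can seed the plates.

Sterol destroys the very bait I need, which makes MG-132 tempting. Yet that drug can strengthen the reductase and Insig-1 bands while weakening UBIAD1 binding, and my chaperone might suffer likewise. I'll leave it out, seed extra plates, and shorten treatment to about 45 minutes, checking that with a time course. Then I'll compare background-subtracted chaperone per precipitated bait between vehicle and sterol. Evidence for the drug effect is narrow, so spare plates go to a parallel inhibited pair. I won't accept a negative obtained only with inhibitor.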